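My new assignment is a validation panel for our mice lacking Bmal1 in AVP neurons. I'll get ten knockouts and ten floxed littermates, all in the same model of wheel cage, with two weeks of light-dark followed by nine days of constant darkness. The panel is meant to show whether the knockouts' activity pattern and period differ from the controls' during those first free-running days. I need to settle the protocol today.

This genotype makes me pause over recording length. In one such line, most animals lose their detectable wheel rhythm after something like 10 to 20 days in the dark, while most seem to preserve a weak rhythm on motion sensors. The picture varies between labs. To make any claim about persistence, I'd have to check our own mice for at least four weeks, with and without wheels, on matching late windows.

But the panel asks only whether the first free-running days are abnormal. Split, long-period activity is present during that stretch, and both wheels and motion sensors reveal it against controls recorded the same way. My controls will be on the same wheels. Whatever happens in week four can't alter that comparison, so the ordinary protocol fits.

1. I'll confirm genotypes, balance age and sex, and mix the groups across cabinet shelves.
2. I'll test that each wheel turns freely and registers counts, then entrain all twenty mice together.
3. I'll start darkness on the same day for everyone and record the nine days.
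4. I'll double-plot the actograms on a common scale, making sure controls have clear rhythms and knockouts run enough to interpret.
5. I'll estimate period over identical days with the same periodogram settings. Split bouts can make onsets ambiguous, so I'll compare each estimate with its actogram.
6. I'll assess splitting blind to genotype and compare the groups, treating each mouse as one observation.

The legend will specify wheel running during days one to nine of darkness. If the expected differences appear, I'll describe an impaired rhythm with a longer period and split activity, which is exactly what the panel is there to test. I don't need extra sensors or cabinet time for that, so I'm submitting the nine-day wheel protocol as it stands.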